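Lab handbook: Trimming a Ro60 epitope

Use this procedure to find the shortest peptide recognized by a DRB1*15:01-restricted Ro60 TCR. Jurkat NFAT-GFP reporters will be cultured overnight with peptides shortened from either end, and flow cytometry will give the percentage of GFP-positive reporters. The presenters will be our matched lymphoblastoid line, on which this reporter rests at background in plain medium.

Ro60 reporters can fire on unloaded monocyte-derived dendritic cells, masking a response to added antigen. This lymphoblastoid line has a low baseline, so ordinary mapping works, even for an affected TCR.

1. Plate each truncation beside no-peptide wells, which define the background.
2. Include the full-length peptide to confirm responsiveness, plus reporter alone and an irrelevant TCR to reveal nonspecific activation.
3. Score each rise over background, since losing it marks a trim too far. Select the shortest peptide that retains a clear response.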